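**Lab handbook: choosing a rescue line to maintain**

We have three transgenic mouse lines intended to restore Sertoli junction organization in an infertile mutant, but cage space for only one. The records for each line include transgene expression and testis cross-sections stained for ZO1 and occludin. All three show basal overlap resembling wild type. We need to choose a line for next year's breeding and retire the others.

All three lines were assessed in sections, a view in which even a failed rescue can look normal. The junctional mesh runs parallel to the tubule wall, and its cut edge can show basal overlap whether or not the pieces connect. Keep every line until you have compared whole-mount tubules from the surface.

1. **Process wild-type and unrescued mice with the candidates.** They define success and failure.
2. **Decapsulate fresh testes and tease out tubules in PBS.** Work gently, since tearing can mimic a defect.
3. **Apply 1 mg/ml collagenase for 5 minutes at room temperature, then wash.** This clears interstitial cells from the surface.
4. **Preserve the junctions with 1% paraformaldehyde in PBS containing 2 mM CaCl₂.** Allow 5 hours at 4°C, then wash.
5. **Give antibodies access with 0.25% Triton X-100 and 0.05% Tween 20 in PBS.** Wash after 25 minutes.
6. **Reduce background with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 in PBS.** Allow 1–2 hours.
7. **Label ZO1 and WT1 overnight at 4°C.** These identify borders and Sertoli nuclei. Wash, apply secondaries for 1–2 hours, wash and mount.
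8. **Make maximum-intensity projections of confocal stacks through the near junctional layer.** Including the opposite wall could make a broken network look rescued.
9. **Inspect wild type first.** Its mesh must be connected for the batch to be interpretable.
10. **Calculate the fraction of fully outlined Sertoli cells per mouse across several regions.** A single region may reflect only one stage.

Favor the line that consistently restores connected outlines. The score is unvalidated and germ cell loss may influence it, so repeat close comparisons in additional animals. Before retiring the others, test the preferred line by interstitial sulfo-NHS-LC-biotin injection in separate testes, because a continuous network may still leak.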